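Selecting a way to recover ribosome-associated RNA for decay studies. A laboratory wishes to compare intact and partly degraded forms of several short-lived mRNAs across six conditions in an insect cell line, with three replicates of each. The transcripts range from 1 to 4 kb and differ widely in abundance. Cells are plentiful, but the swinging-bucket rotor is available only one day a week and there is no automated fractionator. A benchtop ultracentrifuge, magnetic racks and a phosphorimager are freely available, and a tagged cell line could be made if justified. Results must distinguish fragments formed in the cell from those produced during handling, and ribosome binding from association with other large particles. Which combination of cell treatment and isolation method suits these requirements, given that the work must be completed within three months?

I would use a brief transcription block, then emetine, followed by sucrose cushions in the benchtop ultracentrifuge, reserving the weekly rotor for validation. This accommodates 18 samples, whereas making a tagged line could consume most of the three months.

Give 5 µg/ml actinomycin D for about one half-life, enriching fragments as existing transcripts decay without replacement. Add 100 µg/ml emetine for ten minutes to freeze ribosomes, then lyse cold in buffer containing 150 mM KCl, 10 mM magnesium, 0.5% NP-40 and RNase inhibitor. Clear the lysate and pellet through 1 M sucrose at roughly 250,000 g for 90 minutes. Analyze by Northern with radiolabeled 5′ and 3′ probes, starting with the rarest transcript. Long 3′ UTRs make fragments harder to resolve.

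Enrichment may vary by transcript, so measure half-lives, pilot a shorter block too and check that polysome profiles are unchanged. Keep emetine-only samples for comparing steady-state levels across conditions.

To identify handling damage, add an intact synthetic transcript at lysis and compare with cells lysed directly in TRIzol, with and without the drugs. Cellular fragments should also appear in the matching direct extracts, while the spike stays intact.

Cushions also collect other large particles, so run key conditions on 10 to 50% gradients, collecting twelve fractions by hand. Ribosome-bound fragments should shift lighter after puromycin and high salt, with emetine omitted. EDTA is simpler but less specific.

Allow three weeks for piloting, six for the experiment and three for repeats. If the pilot shows few fragments, deplete XRN1 by RNAi. Tagging is justified only if other particles dominate the pellets.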